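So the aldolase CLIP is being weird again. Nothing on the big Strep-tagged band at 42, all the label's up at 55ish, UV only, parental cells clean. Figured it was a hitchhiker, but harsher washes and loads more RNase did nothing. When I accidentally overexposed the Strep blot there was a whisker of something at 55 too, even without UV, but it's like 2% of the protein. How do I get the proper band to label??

The 55 may be your proper band. My bet is a small, modified pool of aldolase that crosslinks well to RNA. It appears Strep-reactive without UV, so crosslinked RNA isn't causing the shift, and your washes and RNase argue against a hitchhiker or long RNA tail. An extra 13 kDa or so suggests SUMO or ubiquitin.

First check that the whisker is absent from an equally overexposed parental lane, reacts with an aldolase antibody and overlays the label on the same membrane. It could have formed after lysis, so also look for it in cells lysed straight into hot SDS. Then split your labelled beads between buffer alone, the SUMO protease SENP2 and the deubiquitinase USP2, using roughly 0.5 to 1 µM enzyme for an hour at 37 °C. If the label drops to 42, you have identified both the protein and its modification. Put 20 mM fresh NEM in the lysis buffer to preserve the conjugate, but wash it out and add DTT before digesting.

If neither enzyme moves it, send the 55 region from tagged and parental pulldowns for mass spec, which can reveal another modification, an extended product or a stubborn partner.

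I wouldn't try to force the 42 to label, though it may still carry RNA that labels poorly. Cut from 55 to about 80 for libraries, and separately from 42 to just below 55 to check, with the same regions from your controls.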